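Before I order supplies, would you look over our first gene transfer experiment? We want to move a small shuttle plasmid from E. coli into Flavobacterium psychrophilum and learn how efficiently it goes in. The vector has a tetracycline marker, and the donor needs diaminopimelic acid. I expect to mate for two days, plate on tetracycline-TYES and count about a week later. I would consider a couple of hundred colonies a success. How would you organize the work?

Change the marker to gentamicin first. With F. psychrophilum, a week on tetracycline can give hundreds of colonies even from a plasmid-free donor, so you could reach your target with no transfer. This is established for one strain and donor pairing, and I would plan for it in yours. Gentamicin largely prevents that growth and gives real transconjugants in three to four days.

Plate on TYES with 10 µg/mL gentamicin, without diaminopimelic acid, beside an equally dense plasmid-free mating. Expect that control to be blank, then confirm your clones by plasmid extraction and count the gentamicin plates.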